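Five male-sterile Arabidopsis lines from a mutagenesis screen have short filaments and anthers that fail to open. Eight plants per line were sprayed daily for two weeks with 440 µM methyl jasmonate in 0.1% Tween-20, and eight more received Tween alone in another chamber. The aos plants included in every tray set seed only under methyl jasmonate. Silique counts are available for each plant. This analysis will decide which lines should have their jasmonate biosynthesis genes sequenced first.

**Suitability of the data.** Spray rescue becomes misleading when the test substance is a polar, nonvolatile jasmonate conjugate, since even active JA-Ile barely restores fertility by that route. The substance here is methyl jasmonate, which rescues reliably, and the aos controls responded to the very treatment the unknown lines received. The counts will therefore be interpreted in the standard way.

**Outcomes.** The plant is the unit of analysis. For each line and treatment, we will report the proportion of plants responding and the number of seed-bearing siliques per plant. A stray silique that does not recur will not count as a response. Each line will be compared with its own Tween group and with aos.

**Decisions.** Lines that repeatedly set seed only with methyl jasmonate will be classed as probable biosynthesis mutants and sequenced first. Lines that remain sterile will be held for investigation of jasmonate perception, downstream signaling or unrelated stamen defects. Any line that sets seed regularly with Tween alone will have its sterility rechecked. No additional delivery experiment is required.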